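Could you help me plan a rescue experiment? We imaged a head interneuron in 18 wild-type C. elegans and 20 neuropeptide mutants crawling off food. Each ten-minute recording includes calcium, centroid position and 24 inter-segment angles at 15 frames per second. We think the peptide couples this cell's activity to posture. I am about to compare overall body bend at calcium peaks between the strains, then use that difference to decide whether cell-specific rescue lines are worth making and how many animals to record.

A quick comparison of overall bend could make you abandon a worthwhile rescue. Posture contains both regular undulation and turning, and one usually grows as the other shrinks. Wild types could shift strongly between them, and mutants not at all, while both totals stay flat. Signed averages and phase tests can also miss this if the change has no consistent side or phase.

1. Pool wild-type angle vectors θ from travel and turns, and run principal component analysis. Use the resulting eigenworms for every strain, including future rescues, so that amplitudes are comparable.

2. Split every posture, which is the decisive step. With the first two eigenworms, undulation is u = (θ·e₁)e₁ + (θ·e₂)e₂. Turning is everything left, r = θ − u.

3. Calculate U = Σ|uᵢ| and T = Σ|rᵢ| across segments. Calculate Σ|θᵢ| too, since it generally differs from U + T.

4. Check the split. Four eigenworms should explain roughly 85% of the variance or more, u should show travelling waves whose frequency follows speed, and T should increase with path curvature. Inspect high-T frames for tracking failures. Revalidate if the mutant's gait is severely abnormal.

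5. Keep forward crawling, and handle reversals and pauses separately because they can carry their own calcium signals.

6. Average all three measures around peaks within each animal. Compare a window of one to two seconds at the peak with one before the rise, adjusting for transient length. Do this even if whole-recording correlations are negligible.

7. Confirm that effects recur across animals and exceed those from time-shifted traces and a calcium-insensitive fluorophore.

Build the rescue lines if the strains differ convincingly in either mode's response, and size the experiment from that difference and its between-animal variance. Both modes may prove flat, as neural evidence for this masking is limited to one cell. Opposite changes count as one finding and cannot distinguish motor command from sensory feedback.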